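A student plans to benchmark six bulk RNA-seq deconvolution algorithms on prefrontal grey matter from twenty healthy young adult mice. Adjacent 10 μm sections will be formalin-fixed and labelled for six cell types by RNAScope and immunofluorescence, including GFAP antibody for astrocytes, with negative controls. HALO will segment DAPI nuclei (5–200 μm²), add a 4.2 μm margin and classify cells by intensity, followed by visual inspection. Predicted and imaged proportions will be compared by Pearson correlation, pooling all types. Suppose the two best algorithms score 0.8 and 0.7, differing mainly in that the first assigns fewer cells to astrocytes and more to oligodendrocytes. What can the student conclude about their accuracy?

The scores measure agreement with the imaging, so I first need to know whether the imaging counts astrocytes properly, since that is where the algorithms disagree.

My first thought is segmentation. Astrocytes are highly branched, and a 4.2 μm margin will miss most of their processes while sometimes capturing a neighbour's. But counting needs only a nucleus with marker around it. With a good cell-body marker and visual inspection, I would expect modest errors from this.

The marker itself worries me much more. In healthy young mouse cortex, most protoplasmic astrocytes of the grey matter have little or no GFAP detectable by routine immunostaining. Staining is concentrated near the pia, around some vessels and towards the white matter, and becomes widespread with injury or disease. Most astrocyte nuclei here will therefore be left unclassified or assigned to another type. Negative controls cannot reveal those false negatives, and visual inspection cannot recover an absent signal.

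Is that enough to matter? Astrocytes make up roughly 10–20% of cortical cells, and GFAP could plausibly report only a few percent. That severalfold undercount recurs in all twenty mice and rewards any algorithm that also underestimates astrocytes. If unlabelled cells are dropped from the denominator, the other fractions, including oligodendrocytes, are inflated too. A pooled correlation rests mainly on just six cell-type averages, so this bias could plausibly create or reverse a gap of 0.1.

I would conclude only that the first algorithm agrees better with a reference that probably misses most astrocytes. It has not been shown to be more accurate, and the second may well be closer to the truth. The student should count astrocytes with nuclear SOX9, or RNAScope for Aldh1l1 or Slc1a3, report the unclassified fraction, and then rank the algorithms again using errors for each cell type alongside the pooled correlation.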